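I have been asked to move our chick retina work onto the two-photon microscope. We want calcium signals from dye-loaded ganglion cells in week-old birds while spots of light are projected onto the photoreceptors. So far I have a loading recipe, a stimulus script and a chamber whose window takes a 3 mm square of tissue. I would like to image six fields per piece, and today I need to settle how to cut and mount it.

These signals arise only while the retinal circuit can pass light responses to the ganglion cells. In chick, a cut corner can launch spreading depression, a travelling depolarisation that could suppress all six fields, whichever instrument is watching. So I won't cut to match the window. I'll pick an area that has never folded and trim it to a smooth disc, even if fewer fields fit. Raised magnesium won't make corners safe. The benefit of rounding is observed but unquantified, so I'll watch for a milky front and check that repeated spots give steady responses.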